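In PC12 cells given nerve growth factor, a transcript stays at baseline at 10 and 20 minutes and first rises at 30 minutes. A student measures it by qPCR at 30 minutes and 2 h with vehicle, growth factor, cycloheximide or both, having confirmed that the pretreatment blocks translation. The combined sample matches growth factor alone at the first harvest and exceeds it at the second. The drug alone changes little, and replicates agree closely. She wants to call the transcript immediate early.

**1. When can resistance to cycloheximide give the wrong class?**

It can mislead when it is measured only well after induction begins. A transcript that needs new protein may be held back at first and then recover, probably through stress signaling and the absence of feedback repressors. A lone 2 h harvest would miss the period of suppression.

**2. Could that explain her observations?**

No. She tested the drug at 30 minutes, which is when this transcript first rises. There was no earlier induction in which inhibition could have gone unseen, so the ordinary comparison is sound.

**3. How should she finish the analysis?**

She should convert her qPCR values to linear expression and calculate 1 − (B − U)/(S − U), where B is the combined treatment, S is growth factor and U is vehicle. Inhibition is about zero at onset and negative at 2 h, both below the customary 20% cutoff. The later excess is superinduction, which is common in this class. She can report the transcript as immediate early without another harvest.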